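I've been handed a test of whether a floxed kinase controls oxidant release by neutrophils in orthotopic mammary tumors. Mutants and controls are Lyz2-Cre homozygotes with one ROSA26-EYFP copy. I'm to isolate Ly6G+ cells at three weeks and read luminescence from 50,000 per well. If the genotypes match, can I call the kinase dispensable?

I'd be averaging over cells that I merely assume are all modified. Any unmodified ones behave normally and shrink the difference. Mast cell transfections suffer this way, because cells lacking the plasmid still secrete into the shared well.

Here, neutrophils that retain the kinase could give me a false negative.

So matching signals wouldn't settle it. Lyz2-Cre, even doubled, can label as few as a fifth of these tumor neutrophils, despite labeling most in healthy spleen. Reports conflict, and nobody knows whether dark cells are unrecombined or simply dim. I'll measure labeling against a Cre-negative tumor bearer, test kinase deletion in sorted positive and negative cells, and, if the positives are deleted, compare EYFP-positive neutrophils between genotypes.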